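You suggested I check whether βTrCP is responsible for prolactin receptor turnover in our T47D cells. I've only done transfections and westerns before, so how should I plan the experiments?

I'd knock down βTrCP and measure receptor half-life with a cycloheximide chase, which needs only transfections and westerns. Target both paralogues, βTrCP1 (BTRC) and βTrCP2 (FBXW11), because they can cover for each other.

Reverse transfect with RNAiMAX and about 20 nM total siRNA, comparing a non-targeting control, each paralogue alone and both together. Check knockdown at 48 to 72 hours, ideally getting a colleague's help with qPCR, since βTrCP2 antibodies are unreliable.

Serum starve overnight, add 50 µg/ml cycloheximide with or without 200 ng/ml human prolactin, and harvest at 0, 0.5, 1, 2 and 4 hours. Quantify the mature long receptor, around 90 kDa, relative to a loading control and time zero, across three experiments. Pilot this in untransfected cells first, including a two hour pretreatment with 1 µM MLN4924, which blocks cullin ligases and should stabilise the receptor.

If double knockdown slows the decay, confirm it with independent siRNAs. Then compare tagged wild-type receptor with the S349A degron mutant, which should last longer and co-immunoprecipitate poorly with βTrCP. If knockdown is weak, try inducible shRNA or dominant-negative βTrCP lacking its F-box. The dominant negative can miss real targets, so don't rule out βTrCP if it has no effect.

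Include a receptor siRNA lane early on, because prolactin receptor antibodies often detect misleading bands.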